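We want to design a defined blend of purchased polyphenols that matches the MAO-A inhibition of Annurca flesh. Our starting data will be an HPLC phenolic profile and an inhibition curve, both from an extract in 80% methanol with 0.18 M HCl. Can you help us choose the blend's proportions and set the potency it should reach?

Ordinarily you would copy the profile and aim for the crude potency, but that assumes polyphenols supply all the inhibition. This extract also holds thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. Its share of the total is unknown.

Before ordering compounds, check for the protein on a Coomassie gel with a known standard, and remove it on Superdex 75. Assay the starting batch and its recombined polyphenol pools together, adjusting for phenolics lost. Then profile those pools, and take both your proportions and your target from them.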